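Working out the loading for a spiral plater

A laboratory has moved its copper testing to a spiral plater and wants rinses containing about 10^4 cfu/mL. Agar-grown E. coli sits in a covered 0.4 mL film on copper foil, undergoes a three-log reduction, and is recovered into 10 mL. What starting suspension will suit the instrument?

Most people would first balance released copper against cellular binding, predicting that dense suspensions protect themselves. That assumes a fixed dose, whereas metal may keep supplying ions. Instead, give each cell a survival probability of 10^(−R), with log reduction R roughly constant over 10^5 to 10^9 cfu/mL. Then rinse concentration = density × 0.4 × 10^(−3) / 10, so load 2.5 × 10^8 cfu/mL. Preserve the stronger influences, exposure time and pre-culture, as liquid growth increases survival. Because evidence for constancy is sparse and laboratories differ, confirm it with three densities run simultaneously.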